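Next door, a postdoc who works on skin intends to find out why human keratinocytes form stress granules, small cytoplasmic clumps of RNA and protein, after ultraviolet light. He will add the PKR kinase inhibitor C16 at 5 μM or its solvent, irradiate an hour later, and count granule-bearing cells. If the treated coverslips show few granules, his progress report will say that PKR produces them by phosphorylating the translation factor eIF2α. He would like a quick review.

The count is his only evidence about phosphorylation. In rat kidney NRK-52E cells, 5 μM C16 prevents granules with eIF2α phosphorylation intact, and sends the nuclear proteins HuR and TIA-1 into the cytoplasm. Should keratinocytes behave likewise, his report would credit a signal that never fell. He should compare solvent, C16, ultraviolet and C16 plus ultraviolet, blotting for phospho-eIF2α and staining for granules and HuR. If granules disappear while phosphorylation holds, he drops the claim, wherever HuR sits. If both decline, he confirms by depleting PKR before naming it.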